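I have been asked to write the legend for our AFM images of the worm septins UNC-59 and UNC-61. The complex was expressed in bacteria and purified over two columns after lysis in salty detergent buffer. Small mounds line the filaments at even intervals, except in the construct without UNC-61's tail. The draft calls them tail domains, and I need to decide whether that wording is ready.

I would see the same pattern if the tails were holding E. coli lipid, which can apparently persist through a purification this harsh. The tails would set its spacing, and cutting them off would take it away. The mutant therefore cannot decide between protein and cargo.

I have no chemical evidence either way, so I will extract both constructs with chloroform and methanol and check for bacterial phospholipids by thin-layer chromatography, including a blank, standards and a recovery spike. I will keep "tail domains" only if a sensitive assay finds nothing and the mounds are consistently tail-sized.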